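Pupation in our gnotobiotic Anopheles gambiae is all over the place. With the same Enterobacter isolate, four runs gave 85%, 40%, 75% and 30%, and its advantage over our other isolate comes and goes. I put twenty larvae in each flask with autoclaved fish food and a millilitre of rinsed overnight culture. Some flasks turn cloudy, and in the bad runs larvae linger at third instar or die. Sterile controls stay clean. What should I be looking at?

My best bet is bacterial overgrowth on excess food, which fouls the water. Check whether the cloudy flasks are the ones where larvae stall, then consider these in order.

1. Food may be excessive or uneven. Use one finely ground batch as a stirred slurry, starting around 0.05 mg per larva daily and rising to about 0.3 mg for late instars. Keep the water shallow and caps vented.

2. The inoculum may vary, as a millilitre of overnight culture is a large, poorly defined dose. Fix culture age, adjust by OD to about 10^5 to 10^6 CFU/mL in the flask, and plate to confirm.

3. Egg batches or bleaching may differ. Time the sterilization exactly, use larvae hatched within a few hours, and rear some conventionally. If those struggle too, check the eggs and incubator temperature.

4. Contaminants could enter with the inoculum, which sterile controls would miss. Streak it and the cloudy water to look for mixed colonies.

The quickest test is one egg batch with usual versus half food, crossed with usual versus hundredfold diluted inoculum, in three flasks each. Plate the water on days two and four. If clouding persists, replace half the water every two days. Once pupation is steady, compare both isolates within each run, treating flasks as replicates. If they then look alike, try starting near 10^3 CFU/mL, since a heavy inoculum may itself feed larvae and hide nutritional differences. Plate water and washed larvae to check that both still establish.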